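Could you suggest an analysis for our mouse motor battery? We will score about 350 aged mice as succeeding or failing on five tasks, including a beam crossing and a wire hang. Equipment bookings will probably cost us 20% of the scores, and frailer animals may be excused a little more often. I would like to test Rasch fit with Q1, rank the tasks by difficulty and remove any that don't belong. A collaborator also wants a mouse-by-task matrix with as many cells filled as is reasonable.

Keep your main analysis apart from your collaborator's matrix, and don't build either by assigning each mouse its most probable result. At your rate of loss, one pass of rounded Rasch predictions makes Q1 reject a correct model most of the time, even when the gaps are pure accident. You could end up discarding a good task. Refitting and rounding again won't rescue it, and draws from logistic regressions still reject two to five times too often.

First, fit the recorded scores by marginal maximum likelihood, with untested cells left missing. Calculate scalability H from the mice available for each pair of tasks. Expect slightly reduced reliability and about one false rejection in ten at the 5% level.

Second, make the matrix by chance draws. From each mouse's estimated ability θ and each task's difficulty δ, draw a success with probability 1/(1 + exp(δ − θ)). A cell with probability 0.7 should thus become a failure three times in ten, whereas rounding would always make it a success. Fill cells only for mice with three or more scores, and keep the rest as recorded. This holds false rejection near 5%, but tell your collaborator that it shrinks the variance of the difficulties by one to two thirds.

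Third, run Q1 on mice that attempted everything. False rejection stays around or below 5% there, though so few animals may hide real misfit. Excusing frail mice biases that subset's mean ability and difficulty spread. If frailty drives losses as large as yours, none of these methods will get every index right.

Fourth, check the plan for your battery, since these rates come from simulated five-item scales. Generate many datasets from your first fit, remove 20% of scores, both randomly and preferentially from weak mice, and rerun everything. Compare rejection rates and estimates with those from the intact datasets.

Finally, take the task ranking and latent variance from the first fit. Keep each task unless its misfit also shows with the draws or among fully tested mice.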